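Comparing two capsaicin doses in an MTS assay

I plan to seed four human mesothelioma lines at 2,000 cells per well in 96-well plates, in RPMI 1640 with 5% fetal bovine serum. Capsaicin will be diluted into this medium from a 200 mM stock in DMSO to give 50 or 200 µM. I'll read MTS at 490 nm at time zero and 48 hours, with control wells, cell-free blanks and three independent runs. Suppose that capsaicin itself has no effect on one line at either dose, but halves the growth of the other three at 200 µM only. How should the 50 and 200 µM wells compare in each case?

My first thought is that the two doses differ in solvent as well as capsaicin, so DMSO toxicity could masquerade as a drug effect. From a 200 mM stock, 200 µM is a 1,000-fold dilution, giving 0.1% DMSO, and 50 µM gives 0.025%. For the solvent to halve growth over 48 hours, I would expect to need roughly 1% or more. I am about tenfold below that at the top dose, where cultured tumour lines generally change very little. Bringing all wells, including controls, to 0.1% is easy and tidy, but the mismatch should not create a meaningful gap.

I also wonder whether capsaicin, being a phenol, could reduce MTS directly and hide some inhibition. It would have to generate colour comparable to a sizeable fraction of the cells' signal. A single methoxyphenol is a weak reductant at neutral pH, so that seems unlikely, and cell-free blanks containing capsaicin would reveal it.

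Could the controls become confluent and compress the difference? Starting from 2,000 cells, with a rough doubling time of one to two days, I would have about 4,000 to 8,000 after 48 hours, or somewhat more allowing for attachment time. That should leave room to grow and keep MTS within its useful range.

So I expect the unaffected line to give essentially the same absorbance at 50 and 200 µM, both matching the control. In the other three lines, the 50 µM wells should match the control, while the 200 µM wells should show about half the increase from time zero. The final absorbance will fall by less than half, because the starting cells also contribute. For example, if the blank-corrected signal rises from 0.3 to 0.9 at 50 µM, it should reach about 0.6 at 200 µM. I can reasonably credit that difference to capsaicin.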